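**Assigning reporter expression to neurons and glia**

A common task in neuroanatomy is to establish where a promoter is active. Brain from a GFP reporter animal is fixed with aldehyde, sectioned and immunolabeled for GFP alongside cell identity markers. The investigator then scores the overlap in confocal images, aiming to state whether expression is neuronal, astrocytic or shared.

Such images arise when antibodies bind the GFP epitopes that remain accessible after fixation. Brightness therefore reflects accessibility as well as expression. Neurons may retain ample signal while slender astrocytes fall below detection, so direct scoring can make a broadly active promoter appear neuronal. Negative controls do not expose these missing cells.

Before declaring a cell type negative, apply heat retrieval to alternate sections. Ahead of blocking, incubate them for 15 minutes at 80°C in 0.1 M Tris (pH 8.0) supplemented with 50 mM glycine, then cool and rinse. Immunolabel them alongside their unheated neighbors and image at identical settings. Transgene-negative tissue, processed each way, supplies the thresholds.

For each region, calculate the proportion of marker-positive cells that also show GFP, adding S100β or SOX9 to GFAP in cortex. Retrieval becomes standard if this proportion increases with blank controls and preserved morphology and markers. The masking explanation is unproven, and the benefit is documented only narrowly. Lightly fixed or strongly expressing tissue may show no gain, in which case heating is omitted.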